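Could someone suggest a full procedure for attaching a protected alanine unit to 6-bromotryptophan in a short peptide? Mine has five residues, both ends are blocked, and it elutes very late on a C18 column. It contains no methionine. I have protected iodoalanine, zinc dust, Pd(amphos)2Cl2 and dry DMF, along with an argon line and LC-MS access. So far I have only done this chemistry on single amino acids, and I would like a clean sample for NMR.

The usual approach is to run the Negishi coupling in neat DMF and add heat or reagents if it stalls. That falls short when a hydrophobic peptide dissolves poorly, because low conversion and heavy debromination tend to persist. Adding DMSO addresses the solubility, and a DMF-rich blend works better than DMSO alone.

1. Check that your peptide dissolves in 3:2 DMF/DMSO at working concentration. This choice matters most. A 3:1 blend can also succeed, even with some solid remaining. Neither ratio has been tested broadly, so try both on a small scale if possible.
2. Stir the zinc in 2% aqueous HCl for about four minutes, then rinse it quickly with water, ethanol, acetone and dry ether. Dry it under vacuum at 100 °C for an hour, keep it under argon, and redry it for 30 minutes before use.
3. Dissolve the peptide in the anhydrous blend and bubble argon through it for 30 minutes.
4. Load a vial under argon with 4.4 equivalents of zinc and 10 mol% catalyst. Add some of the blend, the iodide and finally the peptide solution. Four equivalents of iodide is normal, but with iodoalanine, two will simplify purification at little cost in conversion.
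5. Purge for five minutes, seal the vial and stir vigorously at 40 °C for 24–48 hours.
6. Measure product, remaining bromide and debrominated peptide separately by LC-MS at 220 nm. The last lies 78 Da below the bromine-79 starting material. You want roughly 80–90% product and less than 10% debromination. If you are far off, recheck dissolution and dryness before adding reagents.
7. Cool and centrifuge the mixture, then purify the supernatant by reversed-phase HPLC.
8. Examine the NMR spectrum before quoting a yield. Iodoalanine gives an alanine by-product that can co-elute with your product and go unseen by LC-MS.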